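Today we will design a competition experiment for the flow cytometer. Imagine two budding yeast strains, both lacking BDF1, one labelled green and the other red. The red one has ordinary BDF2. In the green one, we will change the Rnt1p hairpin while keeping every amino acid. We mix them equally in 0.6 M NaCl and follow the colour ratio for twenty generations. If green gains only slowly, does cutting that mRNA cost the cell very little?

You cannot conclude that, because the cytometer measures the fitness of the whole allele, including anything you introduced by accident. The synonymous BDF2 edit leaves no detectable cleavage product, but it also creates a 3′ splice site, and the cell uses it. In this background and this salt, it restores less growth than deleting four codons from the hairpin tip. The likely explanation is that more transcripts are spliced and then degraded, though the deletion might also change how stable or active the protein is. Counting more cells will just give you a more precise value for a number that may understate the cost of cleavage.

So make a green strain with the four-codon deletion. Compete each green strain against the same red reference, and include an unedited green strain to account for the labels. Plot the log of the green-to-red ratio against generations, then subtract the control's slope.

For any other element downstream of a usable 5′ splice site, build both kinds of allele by default and compare them. For today's question, use the deletion's slope.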